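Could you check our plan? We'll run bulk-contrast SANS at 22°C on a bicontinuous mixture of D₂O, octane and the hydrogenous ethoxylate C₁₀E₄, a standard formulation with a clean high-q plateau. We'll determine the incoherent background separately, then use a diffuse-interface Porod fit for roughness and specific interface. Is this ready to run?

Background is what most people would query, but you are determining it independently. I paused instead over the imposed single-step profile, because a description that is too simple pushes its error into whatever is fitted. Brain scans split into too few networks probably acquire false connections that way.

For that to happen, there must be signal that the model cannot represent. Bulky sugar headgroups probably provide it by forming a third scattering level, making roughness read low and area high.

You have an ethoxylate with a clean plateau, which is just where ordinary Porod analysis works, so go ahead. Subtract the background, fit I = Kq⁻⁴exp(−q²t²) beyond the peak, and integrate q²I for the invariant Q. Report the roughness t and S/V = πφ(1−φ)K/Q, with φ the oil fraction of oil plus water.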